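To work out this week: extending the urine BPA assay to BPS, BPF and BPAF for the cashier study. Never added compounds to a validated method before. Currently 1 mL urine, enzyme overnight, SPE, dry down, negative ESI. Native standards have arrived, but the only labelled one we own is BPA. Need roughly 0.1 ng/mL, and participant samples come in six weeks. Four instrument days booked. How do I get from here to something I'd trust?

Start from the existing prep, add the three compounds and do a partial validation. Six weeks is realistic, but order labelled BPS, BPF and BPAF today, ideally carbon-13 versions. Labelled BPA won't track their suppression or recovery reliably. If you can only afford one, choose BPS, which behaves least like BPA and matters most for receipts.

1. Before using instrument time, prepare separate calibration and QC stocks and collect at least six urines. Write down acceptance limits, typically 15% for bias and CV, and 20% at the quantification limit.
2. On day one, optimise two transitions per compound and the gradient. Usual quantifiers are 249/108 for BPS, 199/93 for BPF and 335/265 for BPAF. Keep BPS clear of the solvent front, and screen procedural blanks and the urines to find a low-background pool.
3. On day two, compare urines spiked before and after extraction with solvent standards, which separates recovery from suppression. If you use Oasis HLB with an acidic wash and ethyl acetate elution, run another sorbent such as Bond Elut Plexa alongside. BPS can recover poorly from HLB that way, possibly because it stays bound. If BPS is lost, analyse the load effluent, the wash and a second elution with methanol. If it's in the first two, weaken the wash and load at pH 5 or below. If it's in the last, change the eluent or sorbent. If BPAF is low, strengthen the elution and reconstitution solvents. Leave a week afterwards for fixes.
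4. On days three and four, run independently prepared batches with a curve from 0.05 to 20 ng/mL, blanks and five replicates at 0.1, 0.3, 2 and 15 ng/mL. Cover carryover, dilution and extract stability, and include your existing BPA QCs to show that assay still holds. Check hydrolysis with a conjugate standard, or compare enzyme amounts on a naturally positive urine.
5. Run a third validation batch just ahead of the first participant samples.

BPF is the likeliest to miss 0.1 ng/mL because it ionises weakly. Avoid formic acid in the mobile phase and try about 0.5 mM ammonium fluoride, or accept a higher limit for it. If labelled standards are late, freeze the samples until they arrive.

Keep receipts and thermal labels away from the bench, and send field blanks out with the collection kits, since cashiers' hands can contaminate the cups.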